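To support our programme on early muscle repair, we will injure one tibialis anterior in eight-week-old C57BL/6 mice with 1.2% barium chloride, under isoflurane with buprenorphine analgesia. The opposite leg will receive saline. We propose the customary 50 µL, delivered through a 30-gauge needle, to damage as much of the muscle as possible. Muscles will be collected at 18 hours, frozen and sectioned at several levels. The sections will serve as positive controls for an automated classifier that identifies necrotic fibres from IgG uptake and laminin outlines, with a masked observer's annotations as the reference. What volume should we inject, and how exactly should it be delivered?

A mouse tibialis anterior weighs roughly 40 to 50 mg, so 50 µL is about its own volume. Some fluid will leak or reach neighbouring muscles, but that generous volume also helps achieve wide coverage. Since the aim is abundant necrosis, reducing it would mainly risk sparing more fibres.

Systemic toxicity deserves a thought, because barium blocks potassium channels. The injection contains 0.6 mg of barium chloride, around 25 to 30 mg/kg. That argues against increasing the dose, but it is the customary exposure for one leg in adult mice, and the other leg receives only saline.

Will the markers work at 18 hours? I expect damaged membranes to have admitted endogenous IgG by then, while the basal lamina largely survives and still outlines the fibres. Macrophage clearance and regeneration should not yet have erased that pattern. Patchy injury would matter if every fibre were assumed necrotic, but the reference is a masked annotation at several levels. For the same reason, a few fibres damaged by the saline needle will simply be labelled as what they are.

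I am fairly confident that the usual 50 µL of 1.2% barium chloride is right. With the mouse anaesthetized and analgesia given, shave and clean the shin. Insert the 30-gauge needle at a shallow angle near the distal end of the muscle, just lateral to the tibia, and advance it along the long axis through the belly, stopping short of the knee. Inject steadily over about 20 to 30 seconds while withdrawing gradually, so that the dose is spread along the muscle. Pause for around ten seconds with the tip still inside to limit backflow, then remove it. Deliver the saline identically, monitor recovery as usual, and collect at 18 hours.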